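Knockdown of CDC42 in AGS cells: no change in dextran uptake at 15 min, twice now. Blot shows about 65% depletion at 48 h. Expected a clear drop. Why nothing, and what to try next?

Most likely the remaining 35% of CDC42 is enough to sustain uptake. In order, try the following:

1. Deepen the knockdown. Test two independent siRNAs at 20 to 30 nM for 72 hours, aiming for over 85% depletion. A cotransfection marker helps reveal whether untransfected cells are masking an effect.

2. Shorten the pulse. By 15 minutes, recycling and other uptake routes can obscure the CDC42-dependent CLIC/GEEC contribution. Dextran can leave within minutes, so slower exit could hide slower entry. Use 10 kDa dextran at 1 to 2 mg/mL for 1 and 5 minutes, with transferrin as a specificity control. To check whether exit slows in your knockdown, load, wash and compare the fraction lost over a 5 minute chase.

3. Check the assay window. Subtract an on-ice control, since surface-bound dextran can hide a drop.

The quickest test is a 1 minute pulse after 30 minutes with 10 µM ML141. A drop suggests incomplete knockdown, compensation or masking at 15 minutes, though inhibitor results need genetic confirmation. If siRNA plateaus, use CRISPR.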